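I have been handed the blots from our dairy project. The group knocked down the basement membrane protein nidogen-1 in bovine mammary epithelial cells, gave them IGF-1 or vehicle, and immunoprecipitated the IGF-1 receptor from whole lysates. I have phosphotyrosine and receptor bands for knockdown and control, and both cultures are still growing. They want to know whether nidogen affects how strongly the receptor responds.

My first instinct is to divide phosphotyrosine by precipitated receptor and stop. But IGF-1 reaches only surface receptors, and losing a matrix protein can change their number while the total stays put. Fewer receptors responding harder could look like no effect. I'll repeat the experiment with parallel unstimulated dishes, label those with membrane-impermeable biotin, quench, lyse and capture with streptavidin. Captured receptor over a surface loading control gives S. With phospho/total (R), total receptor (T) and S each relative to control, I'll calculate R × T/S per replicate and report it beside R and S.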